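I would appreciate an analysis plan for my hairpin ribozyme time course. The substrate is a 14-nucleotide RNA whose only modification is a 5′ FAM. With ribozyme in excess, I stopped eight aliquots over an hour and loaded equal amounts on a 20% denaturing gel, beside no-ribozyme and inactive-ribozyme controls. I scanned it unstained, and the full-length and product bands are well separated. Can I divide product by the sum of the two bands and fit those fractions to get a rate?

Yes, that ratio is appropriate here. It becomes misleading when substrate and product differ in brightness per mole, as they do with FAM–BHQ1 probes. Those need a factor measured in the gel, because BHQ1 can lose most of its quenching during the run and a solution-based correction can greatly underestimate cleavage. Your RNA carries only FAM. Each visible molecule has one fluorophore and no attached quencher, so you can analyze the bands in the ordinary way.

1. Use the original scan and confirm that neither band saturates the detector. If either does, rescan at lower sensitivity.
2. Locate the full-length RNA using the two control lanes. Inspect the product position in those lanes for any breakdown unrelated to ribozyme activity.
3. Draw consistent boxes around both bands at every time point. Subtract nearby background to obtain the substrate intensity S and product intensity P.
4. Calculate the fraction cleaved as F = P/(P + S). Because both values come from one lane, small loading differences cancel.
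5. Check that P + S stays roughly level across the series. If it declines steadily, look for smearing, smaller fragments or material held in the wells.
6. Fit F(t) = Fmax × (1 − exp(−kt)), allowing both the plateau Fmax and the rate constant k to vary. Add a starting offset if product was already present at time zero.
7. Examine the residuals and make sure that the late samples define the plateau. Extend the sampling if the curve is still climbing, and consider a second phase only if the departure from one exponential is reproducible.

Repeat the reaction independently to estimate uncertainty. Report k as an observed rate constant, together with the plateau, ribozyme concentration, buffer and temperature.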